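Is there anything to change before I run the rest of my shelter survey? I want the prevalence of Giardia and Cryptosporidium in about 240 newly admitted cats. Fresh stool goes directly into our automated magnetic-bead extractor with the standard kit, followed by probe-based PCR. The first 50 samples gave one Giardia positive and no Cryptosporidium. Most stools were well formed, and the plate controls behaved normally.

Add a solvent wash before lysis. Direct extraction can leave PCR inhibitors in almost every cat sample, formed or loose, so your prevalence may be too low. Plate controls contain no fecal extract and cannot show this.

In a fume hood, put 100 mg of homogenized feces in a chloroform-resistant tube with 1 mL of 2:1 chloroform:methanol. Mix hard for 30 seconds, vortex for 10, and spin for 5 minutes at 2,000 rpm. Discard both liquids as halogenated waste, keeping all solids, including those at the interface. Dry at 40°C for 10 minutes or until solvent-free, then extract normally.

DNA barely dissolves in this mixture, so yield need not suffer, and you may gain three to four cycles. The evidence is narrow, with no comparison against bead beating or inhibitor-removal buffers, so try paired aliquots first. Spike in unrelated control DNA and subtract its same-run Ct in water from its Ct in extract. Adopt the wash if that delay shrinks and known positives amplify at least as early. Dilute or repurify negatives still delayed by over three cycles.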